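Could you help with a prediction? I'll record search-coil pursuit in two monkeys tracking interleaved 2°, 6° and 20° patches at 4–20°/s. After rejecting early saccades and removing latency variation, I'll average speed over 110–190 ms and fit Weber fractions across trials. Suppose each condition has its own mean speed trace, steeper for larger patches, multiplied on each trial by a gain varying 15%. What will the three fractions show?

Your model makes each trial's speed equal to that condition's mean trace multiplied by a single gain. Averaging over 110–190 ms is linear, so the trial's measurement is just that gain multiplied by the window average of the mean trace. If that average is A, the mean across trials is A and the standard deviation is 0.15 times A.

It is reasonable to wonder whether a fixed window on an accelerating eye could turn the different time courses into different fractions. However, a steeper trace changes only A, which cancels in the ratio. A condition averaging 4°/s has a standard deviation of 0.6°/s, and one averaging 10°/s has 1.5°/s, whatever their shapes. Time course would matter if trials also shifted in time, but you are removing latency variation. Even a leftover jitter of roughly 3 ms, on a ramp sampled about 60 ms after it starts, would add about 5% in quadrature and raise 15% to just under 16%. For ramps with similar onsets, that contribution is also independent of steepness.

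Additive measurement noise would weigh more heavily on the weakest responses, but it lies outside your stated model and should be small with coils and an 80 ms average. As a rough illustration, 0.1°/s of noise on a 2°/s response would also give just under 16%.

You should therefore get the same Weber fraction, about 0.15, for the 2°, 6° and 20° patches, apart from sampling error. Larger patches will give higher mean speeds and proportionally larger standard deviations, so all three will lie on one line of standard deviation against mean eye speed. This assumes you divide by measured eye speed, since dividing by target speed would bring the differences in pursuit gain back in. A substantial size dependence in the real data would point to something beyond a shared 15% gain fluctuation.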